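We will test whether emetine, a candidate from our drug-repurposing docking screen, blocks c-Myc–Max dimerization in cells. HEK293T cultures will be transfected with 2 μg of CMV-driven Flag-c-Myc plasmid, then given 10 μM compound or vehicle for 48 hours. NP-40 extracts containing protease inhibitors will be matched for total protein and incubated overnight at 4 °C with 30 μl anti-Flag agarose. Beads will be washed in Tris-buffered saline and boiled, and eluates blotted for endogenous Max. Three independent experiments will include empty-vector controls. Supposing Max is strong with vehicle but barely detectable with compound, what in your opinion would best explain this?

The first thing I notice is the compound itself. Emetine inhibits elongation by the eukaryotic ribosome, acting at submicromolar concentrations, so at 10 μM I would expect protein synthesis to stop almost completely. The Max band depends on how much Flag-c-Myc reaches the beads, which makes me wonder how much bait would be left.

The half-life of c-Myc is roughly 20 to 30 minutes. Even if overexpression stretched that to several hours, 48 hours without synthesis would remove nearly all of it. The CMV promoter cannot compensate, because its transcripts still need translating, and if treatment starts soon after transfection, little bait will be made at all. Max is considerably more stable, although two days of this exposure should also cause substantial cell death and could lower it too. Bait loss alone is large enough to account for the whole result.

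Would the controls reveal that? Matching total protein mostly matches abundant, long-lived proteins, so equal extracts could contain vastly different amounts of Myc. Protease inhibitors protect only after lysis, and the empty vector reports only background binding to the beads.

I think the best explanation is that emetine shut down translation and depleted Flag-c-Myc, leaving almost nothing to pull Max down. The result would not be evidence of blocked dimerization. I would blot inputs and eluates for both Flag and Max, expecting Flag to have largely vanished, and run cycloheximide alongside, expecting it to reproduce the effect. To test the docking prediction, I would add emetine to purified Myc and Max, or to untreated lysate, and measure Max recovered per unit of bait. Simply shortening treatment would not be enough, since Myc falls appreciably within an hour.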